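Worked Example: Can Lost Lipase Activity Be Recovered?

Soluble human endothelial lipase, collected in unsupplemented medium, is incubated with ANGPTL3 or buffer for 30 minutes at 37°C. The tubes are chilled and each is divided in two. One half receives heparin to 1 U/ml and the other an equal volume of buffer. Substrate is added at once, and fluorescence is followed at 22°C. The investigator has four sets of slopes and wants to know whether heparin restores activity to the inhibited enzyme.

The heparin arrives only after the warm incubation has ended. This timing matters because soluble endothelial lipase held at 37°C with 1 U/ml heparin can lose activity faster than it otherwise would. When the two are warmed together, a separate heparin baseline is needed at every incubation time, or the extra decay may be scored as inhibition. Here they spend no time together at 37°C, and each pair of halves shares a single thermal history. The ordinary endpoint comparison is therefore sound.

Subtract the substrate blank from each linear slope. Calculate inhibition as 1 − (activity with ANGPTL3 / activity without ANGPTL3), once for the halves given heparin and once for those given buffer. Compare these values across independent preparations. Recovery would appear as higher activity in the ANGPTL3 sample given heparin, with correspondingly less inhibition. Expect similar values, since heparin can prevent ANGPTL3 from acting but does not undo its work.

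The two halves without ANGPTL3 will also reveal any direct effect on the readout. No half-life measurement or decay correction is required.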